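Protein interaction predictors are meant to find new partners, and we grade them on how many top guesses prove right. But proteins bind themselves far more often than they bind a random other protein, so a model fond of self-pairs wins while finding few partners.

Gait analysis is meant to grade movement in mice with compressed spinal cords. Yet the more capable group can take shorter steps, probably because it is guarding against pain. Both scores answer to something besides their target.

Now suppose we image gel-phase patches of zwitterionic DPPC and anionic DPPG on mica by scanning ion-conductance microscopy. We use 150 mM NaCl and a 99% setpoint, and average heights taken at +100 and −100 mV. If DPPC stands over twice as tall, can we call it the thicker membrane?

Our groups also differ in a second property, and whenever that feeds the score, it can set the ranking. Here surface charge replaces self-pairing or pain, because it changes the pipette's hovering distance. The pipette rides high over DPPC and low over charged DPPG and mica, so equal thicknesses could give this result.

Averaging won't rescue us. That distance peaks near zero charge and falls for either sign. Subtract the two images to get an almost linear measure of charge contrast. For thickness, measure a step between identically charged stacked layers, model the hovering distances, or use atomic force microscopy at about 100 pN.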